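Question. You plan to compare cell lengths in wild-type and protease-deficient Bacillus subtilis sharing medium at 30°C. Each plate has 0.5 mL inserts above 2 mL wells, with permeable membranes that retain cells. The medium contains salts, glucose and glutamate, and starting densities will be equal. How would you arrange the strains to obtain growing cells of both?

Model answer. An enzyme maker shares liquid with a strain that makes none. When an essential nutrient comes only through that enzyme, such partners can depress yield, probably by taking food needed to build more makers. With albumin as sole nitrogen source, putting the mutant in the well would give 80% non-producers and could stall both strains. Findings differ among labs and organisms, so a protein medium would call for checking several ratios and substrate levels to plateau.

Here, however, glutamate supplies nitrogen without digestion, so neither strain depends on the protease. Use the ordinary balanced design, with each strain in the insert in half the replicates. Allow about three days, sampling during growth. Both placements should supply cells.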